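When does repeating an experiment merely repeat its error? Stripping aromatic residues from the disordered segments of TDP43 reliably blocks droplet formation and impairs RNA splicing. Droplets seem necessary, but the change also removes two tryptophans that aid splicing independently. Altering only phenylalanines largely separates the effects.

A mutation in a bacterial small RNA may disrupt pairing at two places on its target. Repairing just one can fail every time, although the pairing is real. In both examples, a single change has done more damage than the analysis allows for.

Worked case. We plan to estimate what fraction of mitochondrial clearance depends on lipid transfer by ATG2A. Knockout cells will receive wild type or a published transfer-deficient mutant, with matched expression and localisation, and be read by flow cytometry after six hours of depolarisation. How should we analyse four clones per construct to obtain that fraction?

Subtracting mutant from wild type counts everything the mutation breaks. Membrane tethering could be the equivalent of the tryptophans or the second pairing site, and its loss would enlarge the apparent share of transfer in all four clones.

Such published ATG2A mutants can be tethering-defective, to an unknown degree, and matched expression and localisation don't exclude it. No statistical model of these clones can divide the two contributions. First titrate purified mutant and wild type in a bead-based liposome capture assay, staying below saturation and including a protein-free sample. If tethering is normal, interpret the difference as transfer dependence. Otherwise, label it "dependence on the mutated residues".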